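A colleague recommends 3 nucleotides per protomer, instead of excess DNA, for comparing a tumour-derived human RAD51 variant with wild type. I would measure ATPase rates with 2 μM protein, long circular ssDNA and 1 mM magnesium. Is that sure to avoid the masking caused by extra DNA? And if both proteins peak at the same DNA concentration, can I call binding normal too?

Yes to your first question. Under your conditions, extra ssDNA drags wild type down and can hide a turnover loss of nearly half, which shows at the recommended ratio. Whether your variant has such a loss is what you will measure.

No to the second. A shared peak may simply mark where there is enough DNA to accommodate the protein, leaving moderately weaker affinity undetected.

Use 6 μM nucleotides, fit rates against ATP concentration to obtain turnover and Km, and run a separate gel shift for binding.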